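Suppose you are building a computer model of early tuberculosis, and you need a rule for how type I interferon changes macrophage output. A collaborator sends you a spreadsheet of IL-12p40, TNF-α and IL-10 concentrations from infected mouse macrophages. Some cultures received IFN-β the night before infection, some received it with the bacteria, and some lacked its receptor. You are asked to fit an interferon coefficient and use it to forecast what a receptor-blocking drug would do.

One coefficient cannot describe those cultures. Interferon at infection pushes p40 and TNF-α down, yet an 8–12 h start pushes them up, with IL-10 rising in both cases. So recover the addition times, divide each treated value by its matched infected control, and fit each schedule separately. Fit the knockouts against wild type as a third case. Without IFN-γ, they also make less p40, so simply inverting suppression would misdirect your drug forecast. The reversal has only limited support from cultured cells, so ask for a timing series and a direct blockade test.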